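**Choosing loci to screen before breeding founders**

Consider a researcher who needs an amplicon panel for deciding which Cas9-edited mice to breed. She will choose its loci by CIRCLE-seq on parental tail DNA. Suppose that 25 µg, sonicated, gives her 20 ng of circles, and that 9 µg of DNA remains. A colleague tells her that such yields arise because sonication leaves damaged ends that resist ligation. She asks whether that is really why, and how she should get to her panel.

Damaged ends are only a possible explanation. Enzymatic fragmentation with KAPA HyperPlus recovers more circles from mouse tail DNA than sonication like hers, but the reason has not been settled.

She can act without knowing it. Her panel depends on a cleavage reaction containing 250 ng of circles, which at her present recovery would consume over 300 µg of DNA. The kit requires as little as about 3.5 µg, so she should change workflows before taking further biopsies.

She should digest 3.5 µg of EDTA-free DNA to an average of 300 bp, then complete the usual adapter ligation, enzyme treatments, circularization at 5 ng/µL and removal of linear DNA. A yield of 250 ng lets her continue. A smaller one calls for inspecting fragment size and ligation, then setting the input to 250 ng divided by the fraction recovered.

After cleavage and sequencing, the intended target should appear near the top, and the other hits supply her candidate loci. She should sequence each to over 2,000 reads in founders and wild-type controls, expect up to about 0.2% background indels in both, and favor founders with no excess over the controls.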